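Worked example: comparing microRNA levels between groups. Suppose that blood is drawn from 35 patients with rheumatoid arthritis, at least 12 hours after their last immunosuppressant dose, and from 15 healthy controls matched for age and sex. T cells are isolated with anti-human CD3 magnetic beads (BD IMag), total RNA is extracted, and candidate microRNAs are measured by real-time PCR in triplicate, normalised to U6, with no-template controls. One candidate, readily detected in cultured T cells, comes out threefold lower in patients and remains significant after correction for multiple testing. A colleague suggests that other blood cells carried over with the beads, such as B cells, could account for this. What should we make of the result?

Your colleague's suggestion can be sized with a little arithmetic. CD3 selection typically gives roughly 95% purity, and both groups go through the same procedure. For carryover alone to produce a threefold drop, contaminants would have to supply at least two thirds of the control signal and then almost vanish from patient samples. At 5% contamination, they would need about forty times as much of the microRNA per cell as T cells. That is conceivable for a transcript T cells barely express, but unlikely for one readily detected in cultured T cells. Flow cytometry on a few preparations from each group would document the purity.

Treatment matters more for interpretation. Waiting 12 hours limits acute drug effects, but immunosuppressants can alter expression and T cell subsets for much longer. That could contribute to the difference without making the measurement wrong.

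I would accept the result as showing that this microRNA is about threefold lower, relative to U6, in circulating T cells from these patients. B cell carryover is an unlikely explanation. Untreated patients would help establish whether the reduction comes from the disease or its treatment.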